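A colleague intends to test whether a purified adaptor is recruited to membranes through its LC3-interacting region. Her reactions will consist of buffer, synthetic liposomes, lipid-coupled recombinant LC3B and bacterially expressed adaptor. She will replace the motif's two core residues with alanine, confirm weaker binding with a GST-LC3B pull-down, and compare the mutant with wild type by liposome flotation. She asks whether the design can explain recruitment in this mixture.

The customary check is a double-alanine mutant tested against LC3B, and its weakness is that it says nothing about the other five ATG8 paralogs. In human cells overexpressing LMX1B, such a mutant binds LC3B less well but keeps nearly normal function and binding to four paralogs. Where those proteins are present, one should also delete −1 through +8, counting the aromatic residue as 0, and test both mutants against all six.

Her ingredient list removes that concern. LC3B is the only ATG8 protein in the tube, and a bacterial preparation brings no others with it. Whatever the mutant could do with GABARAP has no bearing on what floats. She can follow the ordinary procedure.

1. Purify wild type and the 0/+3 alanine mutant side by side. Compare them by gel and size-exclusion chromatography, because degradation or aggregation would distort recovery.

2. Incubate equal amounts with GST-LC3B and with GST alone. Subtract background, normalize to input and recovered bait, and repeat to confirm that the mutant binds much less.

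3. Split one batch of LC3B-coupled liposomes between the two proteins, so that lipid composition and LC3B density match.

4. Set up parallel reactions with uncoupled liposomes to measure direct lipid binding, and without liposomes to measure carryover.

5. Float the samples through identical density gradients. Divide adaptor in the top fraction by adaptor loaded, correct for liposome recovery, and subtract the value for uncoupled liposomes.

6. Repeat with independent preparations and compare the proteins. A loss of LC3B-dependent flotation in the mutant supports recruitment through the motif. Equal flotation with and without LC3B points to direct membrane binding.

Her question concerns this defined mixture, and her binding control covers its only ATG8 component. I approve the plan with one mutant and the LC3B pull-down.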